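Dear colleague,

Half an hour in ampicillin can make resistant E. coli test as dead. The test uses a dye that enters permeable cells and stops their DNA from amplifying. With an enhancer added, drug-stressed survivors possibly admit it too, while drug-free controls behave perfectly.

Materials chemists can be fooled as well. Wrap fluorescein-tagged silica particles in the polymer PEG-PEI and they fade, possibly because the dye's surroundings turn acidic, so there seem to be fewer particles. Both treatments interfere with how the evidence is generated. Now consider your plan.

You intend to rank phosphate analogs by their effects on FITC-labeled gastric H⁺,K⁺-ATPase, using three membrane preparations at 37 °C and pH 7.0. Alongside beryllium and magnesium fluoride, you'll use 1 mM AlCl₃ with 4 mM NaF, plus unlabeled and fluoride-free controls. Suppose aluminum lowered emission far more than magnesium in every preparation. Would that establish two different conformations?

You too would be trusting an indicator that is exposed to the treatment, and interference can repeat as faithfully as a real effect. Your FITC is vulnerable like the particles' label, and your controls, like the drug-free bacteria, never test the troublesome combination of dye and treatment. Aluminum fluoride does quench this labeled pump strongly, and apparently nonspecifically, although direct reaction with FITC remains a suspicion. You could claim a structural difference that isn't there.

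So please draw no conformation from that trace. Pursue the aluminum state through structures or radiolabeled antagonist binding. In the fluorimeter, make authentic phosphorylated E2P with 5 mM MgCl₂ and 5 mM phosphate, expecting a rise near 8%. Then judge just two analogs against it, by sign and size: 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF.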